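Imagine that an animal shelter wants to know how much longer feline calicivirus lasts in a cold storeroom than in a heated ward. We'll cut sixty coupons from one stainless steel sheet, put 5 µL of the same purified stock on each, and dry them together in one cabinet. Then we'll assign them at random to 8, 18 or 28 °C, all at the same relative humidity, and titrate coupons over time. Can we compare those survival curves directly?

Yes, we can. Think about when equal drops become hard to interpret. It happens when they wet different areas, so that one group begins with less virus per square millimeter than another. On plain glass, that alone changes how long this virus can be detected, and it probably plays a part in differences between coatings too.

Now look at how our coupons are prepared. They come from a single sheet, and every deposit is dry before it meets its storage temperature. The footprints are already fixed, and random assignment shares any small variations among the groups. The surface and the initial drying are common to all three as well. There is nothing for a concentration adjustment to correct.

So take a baseline after drying and sample each group until the virus is undetectable. Fit log titer against log time, leaving out time zero, and find where each line meets the same detection limit, with a confidence interval. Note the starting dose per wetted area for anyone repeating the work. We keep our identical drops and read the differences as effects of storage temperature.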